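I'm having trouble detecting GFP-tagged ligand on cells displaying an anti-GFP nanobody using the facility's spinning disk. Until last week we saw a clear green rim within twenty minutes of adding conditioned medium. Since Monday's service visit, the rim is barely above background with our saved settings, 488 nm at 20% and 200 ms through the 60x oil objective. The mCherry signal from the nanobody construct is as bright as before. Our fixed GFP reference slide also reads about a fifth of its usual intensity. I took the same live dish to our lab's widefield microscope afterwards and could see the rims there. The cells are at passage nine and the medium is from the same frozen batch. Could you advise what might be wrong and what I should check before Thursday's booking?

The fault is almost certainly in the spinning disk's green channel. The reference slide has dimmed too, mCherry is unchanged and the rims are visible on widefield, so your cells and medium are fine.

I'd check these in order, using the slide:

1. The 488 nm power reaching the sample may have dropped through poor fibre coupling or a changed calibration, so that 20% no longer means what it did. Ask the facility to measure power at the objective against their earlier records, then realign or recalibrate. This is the quickest deciding test.
2. If power is normal, the saved settings may now select the wrong emission filter or dichroic. Confirm what is physically in position, and compare with a freshly built GFP channel.
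3. If those are right, compare that channel's camera gain, binning and readout mode with the metadata from an old image.

Send the facility your before and after slide images today, with the service date, and ask them to confirm recovery before Thursday. Image the slide again before adding your medium.

If it isn't fixed, use the widefield or another confocal. Longer exposure may do for a qualitative answer, but don't compare those intensities with last week's. Avoid saving a higher laser setting, since it could bleach your samples after the repair.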